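A sample that nobody has stabilised goes on reacting, and I end up measuring what it has become. Two things in my reading fit this.

The fusion protein on respiratory syncytial virus antigen spontaneously snaps into a later shape. After a few refrigerated days, little of the original form remains, although an antibody recognising both shapes still finds the protein.

And lomitapide, left for an hour with the crude membranes containing its target enzyme, can cease to inhibit. Neighbouring enzymes possibly consume it, so a working drug looks inactive. Now for my own job.

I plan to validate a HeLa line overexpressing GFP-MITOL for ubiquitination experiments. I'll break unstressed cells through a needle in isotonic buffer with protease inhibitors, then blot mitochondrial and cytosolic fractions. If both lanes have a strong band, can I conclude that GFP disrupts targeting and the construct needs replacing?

Between needle and centrifuge, my sample is unstabilised too. Like the viral protein, MITOL could remain detectable while losing its original state. Like the drug, it sits among working enzymes, including the membrane-protein extractor p97. I would overestimate mistargeting and might discard a good line.

So I couldn't conclude that. Four transmembrane segments don't prevent tagged MITOL from detaching substantially during fractionation, probably through p97. I'll compare lysis buffer containing 10 µM of its inhibitor NMS-873 with vehicle, since the inhibitor's own benefit is uncertain. Both samples will go quickly through cold spins to remove nuclei, then at 3,000 × g and 100,000 × g. A weaker soluble band with inhibitor would implicate handling, and I'll image GFP in intact cells before blaming the tag.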